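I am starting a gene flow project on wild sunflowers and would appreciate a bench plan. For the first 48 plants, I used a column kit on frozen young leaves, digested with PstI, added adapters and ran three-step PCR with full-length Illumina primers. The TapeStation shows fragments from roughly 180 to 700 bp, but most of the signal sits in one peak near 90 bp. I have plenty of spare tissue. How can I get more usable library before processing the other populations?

Find the source of the peak first. Adjusting adapters or adding cleanups assumes that it is a dimer, which size cannot prove. Your extracts include organelle DNA, and in common bean PstI libraries a peak like this depends on mitochondrial template. Partial annealing of Illumina primers is the inferred cause. That evidence covers one species and one library design, so test it in sunflower.

1. Run six inputs through your unchanged protocol: total DNA, purified nuclear DNA, chloroplast DNA, mitochondrial DNA, lambda DNA and water. Keep the organelles separate, since abundance alone does not implicate chloroplasts.

2. Read the unselected traces. If water or lambda gives the peak, troubleshoot reagents. Any peak around 125 to 130 bp suggests adapter dimer. If yours appears solely with total and mitochondrial DNA, continue below.

3. Grind frozen young leaf and suspend it in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. This dissolves organelle membranes before you lyse the nuclei.

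4. Spin at 200 g for 10 minutes. Discard the supernatant, which holds the freed organelle DNA, and extract from the nuclear pellet. Digest and ligate as before.

5. Verify that your primers are long enough to anneal at 72°C, where partial matches are unstable. Heat to 95°C for 2 minutes, run about 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, and finish at 72°C for 5 minutes. Adjust the cycle count for sufficient yield without a drift toward small fragments.

6. Run another trace now, because size selection would conceal a failure. You want a reduced or absent peak with the broad distribution preserved.

7. Pool the libraries and gel-select about 200 to 500 bp.

The detergent treatment and hotter annealing matter most, because they limit the product before it can compete with your library. Their individual contributions are unknown, so adopt both.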